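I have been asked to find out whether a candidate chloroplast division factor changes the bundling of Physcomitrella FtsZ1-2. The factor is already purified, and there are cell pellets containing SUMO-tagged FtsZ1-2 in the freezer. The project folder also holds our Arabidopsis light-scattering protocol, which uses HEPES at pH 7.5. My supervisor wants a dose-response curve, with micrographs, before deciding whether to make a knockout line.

Before titrating anything, I need soluble FtsZ that responds to GTP. The Arabidopsis protocol is a poor start because this moss protein aggregates near neutral pH, and I could mistake clumping for bundling. Extra KCl would also precipitate it, and sodium inhibits it.

I will therefore purify in glycine at pH 9.5 from lysis onward and cleave the tag with 0.5 mM GDP present. My assay buffer will be 37.5 mM glycine adjusted to pH 10 with KOH, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. I will add 5 mM GTP to 7.5 µM FtsZ1-2 at 25 °C, record scattering at 350 nm, and check by negative staining that straight bundles appear only with GTP.

The factor must go into the same buffer, or each dose could shift the salt and pH. I do not know whether it tolerates pH 10, so I will test it alone first. A negative result this far from stromal pH would be weak grounds for abandoning the knockout.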